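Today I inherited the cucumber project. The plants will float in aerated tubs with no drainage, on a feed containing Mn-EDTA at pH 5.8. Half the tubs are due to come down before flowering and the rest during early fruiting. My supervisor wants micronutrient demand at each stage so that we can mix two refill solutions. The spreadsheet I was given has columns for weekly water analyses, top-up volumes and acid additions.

Those columns will tell me what leaves the water. For manganese, the plants may hold all of that or under half, even with this chelate and pH and with the other nutrients balancing. The gap may also change with growth stage, so I could mistake a larger loss for greater demand at fruiting. Why it varies is untested, which means I need a budget for each harvest.

First, I will assay the fresh feed and total each tub's inputs from the initial fill, top-ups and acid. I will also record volume and concentrations when each tub comes down.

Next comes the part that matters most. I will dry, weigh and analyze young leaves, mature leaves, stems, fruit and roots separately, keeping any prunings. Young leaves alone would give too low an answer. Roots need their own number because I cannot assume that missing Mn is in them. Uptake is the sum of each part's dry mass times its concentration, and the per-plant difference between harvests estimates uptake over the later stage.

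Then I will check several elements using recovery = (uptake + final concentration × final volume) / total input. If most land at 90 to 110% and Mn is low, I will list the remainder as unaccounted for and perhaps analyze an acid rinse of the tubs. A shift in all elements sends me back to volumes and drying. A single value above 110% sends me to the fresh feed.

Finally, each refill in mg/L will be my whole-plant target in mg/g times grams of dry growth per liter transpired, measured for that stage. I will repeat the budget next crop, lower whatever accumulates and add Mn only when tissue results call for it.

Should we lack money for tissue work, I can offer only an upper bound for Mn. I will not scale it by a borrowed factor.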